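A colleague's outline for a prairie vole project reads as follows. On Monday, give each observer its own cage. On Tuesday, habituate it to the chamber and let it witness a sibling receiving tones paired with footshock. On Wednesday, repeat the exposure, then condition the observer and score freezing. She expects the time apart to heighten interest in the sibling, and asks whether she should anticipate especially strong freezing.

I wouldn't count on it, because Monday's move could work against you. Young C57BL/6J mouse observers that have had several previous 24-hour isolations freeze less after roughly two days alone than group-housed observers do. Most of the loss comes while they receive their own tone–shock pairings, where it resembles poor learning. Voles may differ, which you could check by randomly assigning cages to each kind of housing and testing them side by side. Unless that is your question, delete Monday's move, return observers to their cagemates after each exposure, and separate them only for procedures.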